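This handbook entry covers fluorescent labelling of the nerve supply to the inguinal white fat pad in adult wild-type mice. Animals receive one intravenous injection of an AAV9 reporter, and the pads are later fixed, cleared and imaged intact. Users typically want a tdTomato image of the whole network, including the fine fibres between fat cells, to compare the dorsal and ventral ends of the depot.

The usual choice is the neuronal promoter hSyn1, but here it can miss tyrosine hydroxylase (TH) and CGRP axons despite their synapsin, and antibody amplification does not restore them.

1. Use AAV9-EF1α, because it labels both classes with less non-neuronal background than CAG.
2. Inject 1e12 vector genomes retro-orbitally and allow four weeks for expression.
3. Counterstain for TH and CGRP to identify axons, because other cells also express the reporter.
4. Check the labelled fraction of each class in a pilot, since experience differs across laboratories.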